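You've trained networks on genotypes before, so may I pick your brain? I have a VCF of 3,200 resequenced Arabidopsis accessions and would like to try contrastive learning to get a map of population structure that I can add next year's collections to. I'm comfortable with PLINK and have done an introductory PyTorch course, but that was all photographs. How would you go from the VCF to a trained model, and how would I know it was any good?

I'd build a PCA baseline first, then train a small fully connected network. The main change from photographs is how you make positive pairs.

1. In PLINK, keep biallelic SNPs with 90% call rate and 2% minor allele frequency, prune at an r² of 0.2, and thin to 20,000 to 50,000. Skip Hardy-Weinberg filtering because Arabidopsis selfs.

2. Collapse near-identical accessions, then hold out 15%, including whole collection sites.

3. Export with --recode A. One-hot encode after augmentation, giving missing calls their own category.

4. Pair two copies of each accession, flipping each copy's SNPs at a fresh rate drawn uniformly from 0 to 99%: 0 or 2 becomes 1, and 1 becomes 0 or 2 with equal chance. Then mask 0 to 50% of calls. Masking alone, even heavy, tends to place new samples less well, possibly because the network learns individuals instead of populations. Flips may work less well in a selfer, where heterozygotes stand out, so also try pairing each accession with one of its ten nearest genetic neighbours, masking as above and swapping about 2% between homozygotes.

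5. Start with hidden layers of 512 and 256, a 32-dimensional output, InfoNCE at temperature 0.2, Adam at 0.001 and batches of 256 for about 200 epochs. Draw the map with parametric UMAP.

6. Compare against 32 PCs on held-out accessions, scoring recovery of identity-by-state neighbours, geographic origin and published 1001 Genomes groups where available. Repeat over three seeds and with 20% of calls hidden. If PCA does as well, use it.

Freeze both models, the SNP list and the counted alleles. Next year, call genotypes at exactly those sites, because a variants-only VCF leaves you unable to distinguish reference calls from missing data.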